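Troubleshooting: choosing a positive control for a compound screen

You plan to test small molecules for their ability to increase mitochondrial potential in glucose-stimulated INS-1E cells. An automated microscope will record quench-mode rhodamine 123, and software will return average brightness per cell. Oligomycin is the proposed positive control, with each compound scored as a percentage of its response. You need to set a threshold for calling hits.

**Principle:** A quench-mode cell average reflects cytosolic dye only as long as mitochondrial fluorescence remains unchanged. Oligomycin breaks this condition in INS-1E cells at high glucose by dimming the mitochondria. The apparent hyperpolarization is false, and every percentage scaled to it would inherit the error.

**Fix:** Measure the control inside nuclei, where fluorescence follows the cytosol. With optics that resolve both compartments, run baseline, glucose, oligomycin (2 µg/mL) and FCCP (1 µM), alongside wells receiving vehicle instead of oligomycin. Generate mitochondrial images by spatial high-pass filtering and chart their intensity to show the dimming. Use their maximum projection over time to restrict nuclear masks to pixels that mitochondria never occupy. Quantify those masks on background-subtracted, unfiltered data.

**Verification:** Require a nuclear decrease on glucose and an increase on FCCP. Move to calibrated TMRM if either is missing.

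**Action:** Expect level nuclei after oligomycin, leaving no response to use as 100%. Drop it as the reference, and flag compounds whose nuclear and whole-cell signals both fall beyond the spread of vehicle wells.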